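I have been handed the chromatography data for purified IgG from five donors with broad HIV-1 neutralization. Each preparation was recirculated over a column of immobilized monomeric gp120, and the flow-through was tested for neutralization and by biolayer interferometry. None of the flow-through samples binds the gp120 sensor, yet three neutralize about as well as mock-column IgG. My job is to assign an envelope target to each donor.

Both column and sensor present monomers, so they could miss the same antibodies. N332-supersite antibodies can be among those missed, which means I cannot narrow this to apex, interface or gp41.

I will test all five donors against single and double supersite glycan knockouts, since neighboring glycans can compensate. With purified IgG, my ratio is mutant IC50 over parental IC50. Values above two in four or more backgrounds would outweigh failed capture. Reports of this mismatch vary between labs, so I will check column against knockout results donor by donor.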